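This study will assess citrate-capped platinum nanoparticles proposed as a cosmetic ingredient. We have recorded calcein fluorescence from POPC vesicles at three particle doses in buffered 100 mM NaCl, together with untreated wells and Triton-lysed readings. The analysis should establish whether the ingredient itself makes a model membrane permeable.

Before attributing release to platinum, we will repeat every dose in NaCl and sucrose side by side, using one vesicle batch, identical buffer and pH, and osmolarity matched to the interior. Our primary comparison will be percentage release, 100 × (F − Fblank)/(FTriton − Fblank), with medium-specific blanks.

Untreated saline wells cannot expose damage requiring both salt and particles. Citrate-stabilised gold shows such dependence, binding with negligible leakage in low salt, but platinum may differ. Release only in NaCl will be classified as salt-dependent. Release in both will show that added salt is unnecessary.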